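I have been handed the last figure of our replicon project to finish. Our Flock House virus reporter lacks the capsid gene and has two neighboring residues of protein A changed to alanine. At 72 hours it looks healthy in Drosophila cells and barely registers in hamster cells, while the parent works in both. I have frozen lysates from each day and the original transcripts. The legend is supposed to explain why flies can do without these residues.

Normally I would take mutant signal over parent signal as fitness, but that assumes the fly cells still contain mutant. Wildtype revertants can take over within three days, even without spread. Before writing, I will sequence DNase-treated input and daily samples by RT-PCR, including a control without reverse transcriptase. At each substituted base, I will divide wildtype peak height by total peak height. If that fraction climbs, the residues matter in flies too. I would then drop the fitness claim and repeat from a fresh, verified clone to check for contamination.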